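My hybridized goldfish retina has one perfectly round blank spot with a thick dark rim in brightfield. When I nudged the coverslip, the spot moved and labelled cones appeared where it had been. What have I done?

You've trapped an air bubble under the coverslip. The dark rim comes from refraction, and the cones reappearing show that your labelling is intact. If it's in the way and the mountant is still liquid:

1. Add mountant at the edge until the coverslip floats, then lift it gently, since sliding can shear off cones.
2. Cover the retina with a fresh, bubble-free drop.
3. Lower a clean coverslip slowly from one edge.

Briefly spinning the mountant beforehand helps prevent another.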